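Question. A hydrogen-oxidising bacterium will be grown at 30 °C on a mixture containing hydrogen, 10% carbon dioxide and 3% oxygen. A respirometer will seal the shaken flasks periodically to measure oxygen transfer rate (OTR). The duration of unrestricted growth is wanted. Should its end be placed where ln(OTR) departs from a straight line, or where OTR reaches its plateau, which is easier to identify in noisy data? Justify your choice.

Model answer. The two criteria agree only if the limit arrives suddenly, and this culture is supplied from a dilute reservoir that is repeatedly cut off. Where a flow depends on a reservoir's concentration, and consumption noticeably lowers that concentration, the driving force shrinks as demand increases. The transition may then be prolonged.

Here the reservoir is the headspace. In OTR = kLa × (C* − C), kLa is the transfer coefficient, C is dissolved oxygen, and the saturation value C* follows headspace oxygen downward, both within closures and between cycles. This probably contributes to the slow approach to the plateau in methanotrophs on lean gas, although cellular oxygen affinity may also matter. If the hydrogen oxidiser behaves similarly, the plateau criterion will overstate unrestricted growth by hours.

Choose the departure from linearity, because with oxygen-poor feed a rounded shoulder must be anticipated. Fit the early straight section of ln(OTR), extend the line, and mark where the readings fall persistently below it. Report the plateau time separately, since the gap shows how broad the shoulder is in this organism. Finally, compare fills of 5, 10 and 20 mL in 250 mL flasks. Under transfer limitation, larger fills should leave the line sooner and reach lower plateaus.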